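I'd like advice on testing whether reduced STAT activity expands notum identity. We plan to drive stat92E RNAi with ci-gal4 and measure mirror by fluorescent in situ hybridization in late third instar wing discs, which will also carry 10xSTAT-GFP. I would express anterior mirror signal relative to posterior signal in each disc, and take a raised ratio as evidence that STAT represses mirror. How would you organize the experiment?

Posterior mirror falls when stat92E is knocked down anteriorly, so your ratio could rise with no anterior change at all. JAK/STAT normally holds back its own ligand, Unpaired. After knockdown, the extra ligand raises signalling in posterior cells, which lose mirror and form ectopic Nubbin-positive wing.

Raise ci-gal4 controls without the hairpin in parallel, process them in the same batch, and image at identical settings. Divide anterior mirror by the mean for the matching anterior region of those discs, and do the same separately for the posterior. Compare GFP and Nubbin too, and reject the posterior as a baseline if its GFP is brighter or it has ectopic Nubbin.

To inhibit anteriorly without ectopic wing, replace the hairpin with truncated Dome, UAS-domeΔCYT, at 25 °C. It is regarded as milder, so verify that anterior GFP drops. It also shrinks the anterior hinge and brings wing and notum together, so measure the mirror domain itself instead of its distance from the pouch. Conclude that mirror has increased only if its anterior level or area exceeds that in the driver-only discs.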